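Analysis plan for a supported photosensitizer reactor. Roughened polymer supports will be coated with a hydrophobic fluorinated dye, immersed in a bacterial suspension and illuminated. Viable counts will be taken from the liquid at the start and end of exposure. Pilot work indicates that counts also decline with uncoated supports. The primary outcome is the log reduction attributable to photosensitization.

Coating replaces the surface that cells touch. A fluorinated layer can nearly eliminate adhesion losses seen on rough polymer, so subtracting the uncoated loss could understate killing. Because evidence for this is limited, we will measure both surfaces, lit and dark, in matched triplicates. Using L = log10(initial/final) and assuming independent losses, we will report [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. If coated dark loss is negligible and the bare runs agree, the whole reduction will be credited. If that loss is substantial, we will also plate attached cells and compare total survivors.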